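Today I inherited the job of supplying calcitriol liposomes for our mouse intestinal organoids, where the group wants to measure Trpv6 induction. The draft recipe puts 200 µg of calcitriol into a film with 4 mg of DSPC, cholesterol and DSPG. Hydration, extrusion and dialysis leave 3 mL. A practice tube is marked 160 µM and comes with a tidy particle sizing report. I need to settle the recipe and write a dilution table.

Where did 160 µM come from? Micromolar concentration is 2.4 × micrograms added × fraction retained / millilitres, so someone has set the fraction to one. For calcitriol in DSPC with cholesterol, I should expect nearer 0.02, which puts this tube at about 3 µM. A table based on its label would be wrong about fiftyfold.

Nothing in this project requires a rigid bilayer, so I will use unsaturated DOPC instead. A fraction near 0.6 predicts roughly 95 µM, with much the same size and zeta potential. That also means the sizing report says nothing about content. Going cationic would leave retention just as poor.

These fractions are only lightly established, and our cholesterol content could alter them. I will keep samples from before extrusion and after dialysis, quantify drug and lipid on the reversed-phase column, and compare their volume-corrected recoveries in case whole vesicles are being lost.

Each batch gets its own table from its assayed concentration, rechecked after storage. The organoids also need free calcitriol and lipid-matched empty vesicles as controls.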